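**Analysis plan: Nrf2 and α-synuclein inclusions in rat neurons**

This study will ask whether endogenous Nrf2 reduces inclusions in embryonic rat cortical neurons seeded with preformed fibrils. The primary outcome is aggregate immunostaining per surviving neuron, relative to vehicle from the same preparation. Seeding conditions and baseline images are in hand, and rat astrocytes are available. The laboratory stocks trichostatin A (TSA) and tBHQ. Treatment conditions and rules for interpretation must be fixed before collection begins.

Select the activator by its neuronal stress at matched Nrf2 activation before testing inclusions. In mouse cortical neurons, TSA with 10 µM tBHQ can induce Nrf2 targets yet leave α-synuclein essentially unaltered. Oxidative stress from tBHQ may oppose the benefit. That mechanism is unconfirmed and the evidence for the null is thin, so both compounds below will be assessed in rat cells.

**Selection.** Separate astrocyte and astrocyte-free neuronal cultures will receive 5, 50 or 250 nM CDDO-TFEA, or 1, 10 or 50 µM tBHQ. At 8 hours, we will measure astrocyte Srxn1 by qPCR, since neurons with repressed Nrf2 cannot report activation, and neuronal Jun. Neuronal survival will be scored at 24–48 hours. We will plot Jun and survival against Srxn1 induction and compare compounds at equal induction. Only an effective dose without Jun induction or death will advance. The likely choice is 250 nM CDDO-TFEA, although this electrophile's safe window may differ in rats.

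**Treatment.** Neurons will receive 1 µM TSA for 8 hours and then the selected activator for 24 hours, alongside vehicle and single-drug arms. TSA must raise Nrf2 mRNA, and the combination must induce Hmox1 and Nqo1.

**Interpretation.** Attribution to Nrf2 requires a reduction with the combination that is lost after Nrf2 knockout. Neither drug should work alone. We will plan for a fall of roughly half. Phospho-Ser129 and Triton-insoluble α-synuclein should decline in parallel, with soluble monomer and synaptic protein preserved.

**Contingency.** Unchanged inclusions with elevated Jun will trigger a change of activator before any conclusion is drawn. Alternatively, three MS2-tagged guides will direct dCas9-VP64 and MS2-p65 to the rat Nrf2 promoter for about four days, without drugs and with the knockout control.

**Scope.** Findings will describe protein burden after brief treatment. They will not establish degradation rates or effects in dopaminergic neurons or living animals.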